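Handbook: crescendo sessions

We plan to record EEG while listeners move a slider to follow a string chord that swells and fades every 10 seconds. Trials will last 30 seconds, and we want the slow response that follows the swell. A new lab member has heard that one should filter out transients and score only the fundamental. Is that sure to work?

No. It is a workable default, with no proof that it beats summing harmonics, and it may reveal no slow response. Proceed as follows.

1. Record 15 trials with the slider and 15 without. Rating a tone at this rate adds weak harmonics, so check whether rating music does too.
2. Use a 0.02 Hz high-pass filter, which preserves the slow cycle, and an average reference.
3. Remove transients in both conditions, since brief responses to each swell could contaminate 0.1 Hz. Smooth the trial, s0, with a 0.5-second moving mean to make s1. Apply a 2-second median filter and then a Gaussian (1-second full width at half maximum) to s1 to make s2. Keep s0 − s1 + s2.
4. Around Cz, take trial-averaged log power at 0.1 Hz and subtract the mean at 0.067 and 0.133 Hz to remove background. Test against zero across listeners.
5. Compare conditions to expose task effects. Report slider-dependent harmonics separately, and score unrated trials if rating changes the fundamental.
6. If the filtered fundamental is at chance, report no reliable slow response to the crescendos.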